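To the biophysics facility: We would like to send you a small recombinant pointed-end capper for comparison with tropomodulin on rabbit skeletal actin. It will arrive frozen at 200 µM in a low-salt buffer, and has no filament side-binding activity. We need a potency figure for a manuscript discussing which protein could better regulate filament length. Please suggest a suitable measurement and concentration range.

Thank you for the details. You ask for one figure, but length is a balance of gain and loss. A regulator can act on the two sides of such a balance at very different concentrations, so a comparison made on one side may reverse on the other.

Were we to supply only a depolymerization curve, your manuscript might call the protein a minor player when it stops growth as effectively as tropomodulin. For reasons still unknown, certain small cappers block addition at concentrations about 100 to 250 times below those needed against loss. The evidence is limited to one family in vitro, but it means that excluding side binding doesn't make a depolymerization midpoint an affinity.

We therefore propose two titrations of each protein, beginning with elongation. We will add 2 µM monomer (8% pyrene-labeled) to preincubated seeds (0.8 µM F-actin, 8 nM capping protein), raising the capper from low nanomolar until the midpoint is bracketed. For depolymerization, we will dilute barbed-end-capped filaments below 0.6 µM actin, allowing for capper concentrations in the tens of micromolar.

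You will receive an apparent dissociation constant for elongation and a half-maximal inhibitory concentration for depolymerization. Please quote both. If only the first is low, describe your protein as a strong inhibitor of pointed-end growth that gives little protection against subunit loss.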